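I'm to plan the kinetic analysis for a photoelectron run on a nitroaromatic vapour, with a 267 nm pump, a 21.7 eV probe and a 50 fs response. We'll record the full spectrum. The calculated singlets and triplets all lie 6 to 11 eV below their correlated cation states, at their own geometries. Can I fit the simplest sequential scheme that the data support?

One probe is covering several forms of the molecule, and a form it couldn't register would drop out of my scheme unnoticed. That probably happens with lower-energy probes, when a triplet with a deep hole ionizes mainly to a cation state out of reach. A slow step then passes for an instantaneous one.

But that requires a gap approaching or exceeding the probe energy. My largest is 11 eV, leaving 21.7 − 11 = 10.7 eV for the electron. Every state is comfortably accessible.

I'll fit as usual, with sequential kinetics convolved with the 50 fs response, matching decays to rises across spectral regions. If a predicted intermediate doesn't appear, I'll consider fast decay or overlapping bands.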